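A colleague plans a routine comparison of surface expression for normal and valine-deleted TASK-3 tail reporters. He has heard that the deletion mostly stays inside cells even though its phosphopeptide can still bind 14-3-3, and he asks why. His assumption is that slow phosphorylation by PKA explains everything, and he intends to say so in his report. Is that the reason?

That is firmer than the evidence allows. The deletion cuts PKA phosphorylation about threefold and leaves much of the reporter unphosphorylated. It also weakens binding severalfold to roughly twentyfold, generally to low micromolar, while sigma binding becomes unmeasurable. The defects probably combine, although weaker binding could be primary, leaving the phosphate exposed to phosphatases.

He should titrate parent and mutant phosphopeptides together against several isoforms, and measure cellular phosphorylation separately on a Phostag gel. His report should give both defects and offer their combination as the likely explanation.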